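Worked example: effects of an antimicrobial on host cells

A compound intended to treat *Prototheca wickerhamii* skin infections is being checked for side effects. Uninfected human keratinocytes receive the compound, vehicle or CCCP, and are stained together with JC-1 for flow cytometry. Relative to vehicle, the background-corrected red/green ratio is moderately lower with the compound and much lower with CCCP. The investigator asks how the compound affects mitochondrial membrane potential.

The CCCP sample has a low ratio, just as an uncoupled sample should. JC-1 loses its directional meaning when this control leaves the ratio unchanged or raises it, and a rise can occur in *P. wickerhamii* itself. Here the stained cells are human and their control behaves properly, so the standard interpretation applies. Divide the compound's ratio by the vehicle ratio within each replicate and summarize those values. Report the decrease as consistent with depolarization, showing the CCCP response beside it. A second validated probe would make the conclusion firm.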